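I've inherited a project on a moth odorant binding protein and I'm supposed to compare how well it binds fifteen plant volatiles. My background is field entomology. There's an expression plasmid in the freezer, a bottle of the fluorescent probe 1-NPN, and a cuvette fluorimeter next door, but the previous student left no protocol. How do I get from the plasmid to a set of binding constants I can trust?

You'll purify the protein, measure its affinity for 1-NPN, then displace the probe with each volatile. Sequence the plasmid first to check the tag and signal peptide. These proteins usually need three disulfides, so express in the periplasm if there's a bacterial leader, or otherwise in SHuffle cells, using 0.3 mM IPTG overnight at 18 °C. Purify by nickel, if His-tagged, then gel filtration. Borrow a biochemist's help for this and for delipidation, since bacterial lipids can occupy the pocket.

Titrate 2 µM protein in 20 mM Tris, pH 7.4, with 0.5 to 20 µM 1-NPN from a methanol stock. Use a quartz cuvette, excite at 337 nm and scan 380 to 500 nm. Subtract probe-only blanks and fit the Kd with a quadratic binding equation.

Next, mix 2 µM each of protein and probe, and add volatile stepwise from 1 to 50 µM. Use fresh stocks, stopper the cuvette and keep methanol around 1% or less. The concentration that halves the signal (IC50) gives an approximate Ki = IC50/(1 + free probe/Kd). Report weak competitors as limits.

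Run triplicates across two protein preparations, with solvent-only and no-protein controls, because oily compounds can form droplets that make 1-NPN fluoresce. If the probe barely binds, suspect folding or retained lipid, then try 1-aminoanthracene. Confirm your key compounds by calorimetry if their solubility allows.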